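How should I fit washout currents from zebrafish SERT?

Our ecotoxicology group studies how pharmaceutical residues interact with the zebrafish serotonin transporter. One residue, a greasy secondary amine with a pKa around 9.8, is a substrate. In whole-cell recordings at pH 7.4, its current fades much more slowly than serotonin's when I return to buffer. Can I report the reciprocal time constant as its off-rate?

Best answer: That number may mostly describe your cell emptying. Greasy amines slip inside as free base, then drift back out during the rinse and reactivate the transporter.

Start over with a bath containing 10 mM MES at pH 5.5, keeping your high-potassium internal at pH 7.2. This removes nearly 99% of the external free base. What remains can still produce a convincing slow tail, so you also need to stop rebinding.

Give a 5-second pulse at five to ten times Km and go straight into 100 µM cocaine at pH 5.5, with no rinse between and exchange complete within 100 ms. Run serotonin the same way and fit one exponential to each.

Your difference might vanish completely. If so, say only that release is no slower than the transporter's return step. If it persists, slow release or a slow conformational change becomes plausible.

Labs have had mixed success with this, so test it on your fish transporter. Serotonin's Km should barely move in acid, and doubling the cocaine should leave decay unchanged.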